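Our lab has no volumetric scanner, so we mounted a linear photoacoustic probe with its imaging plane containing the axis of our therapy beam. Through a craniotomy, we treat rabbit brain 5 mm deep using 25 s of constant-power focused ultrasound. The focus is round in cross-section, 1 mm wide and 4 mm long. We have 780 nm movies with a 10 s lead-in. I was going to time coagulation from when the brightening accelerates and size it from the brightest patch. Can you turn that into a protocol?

Those two rules could report no onset at all and put the lesion in the warm tissue beside it. With a linear probe, as with a 3D array, heating brightens brain, but coagulation increases scattering and probably cuts the light reaching the center. Expect the focal trace to reverse during treatment while adjacent tissue levels off, sometimes at a higher value. Base the protocol on that reversal.

1. Take each pixel's lead-in median B and transform its signal S into (S − B)/B.
2. Exclude pixels that darken from the outset, which probably reflects the probe's limited view. Pixels that brighten and later darken must stay.
3. Pool pixels in elliptical bands around the focus, starting at 0.25–0.5 mm thick if resolution permits. These are slices through ellipsoidal shells, with r = √(x² + (z/h)²), z along the therapy beam and h = 4.
4. Record the central band's turn downward as probable onset.
5. Fit every band with A(1 − exp(−t/τ)), omitting all cooling frames because they also decline. Mark it as coagulated when an above-noise rise is cut short and R² is below a provisional 0.95.
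6. Should pulsation disrupt the fits, mark bands whose slope drops below −5% per second instead. This alternative is barely tested.
7. Put the border in the outermost marked band, and enter its two radii into V = (4/3)πhr³ for a rough volume interval.

A single plane forces you to assume symmetry around the beam, which a nearby vessel can break. Keep targets within light's reach of 1–2 cm, and reestablish the direction of the change if you switch organ or wavelength. Experience elsewhere is mixed, so check that untreated areas remain steady and use histology from your first rabbits to test the borders and set both cutoffs.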